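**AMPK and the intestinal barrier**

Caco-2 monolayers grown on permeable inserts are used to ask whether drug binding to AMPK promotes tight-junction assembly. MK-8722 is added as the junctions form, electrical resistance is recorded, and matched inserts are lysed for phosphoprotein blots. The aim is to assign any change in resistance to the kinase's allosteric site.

A generous dose undermines this assignment. At several micromolar, MK-8722 can disturb energy metabolism and activate AMPK through AMP as well, so resistance may reflect both mechanisms.

Titrate between about 0.1 and 10 µM under the barrier assay's own conditions. Adopt the minimum concentration producing robust phospho-ACC and phospho-raptor with little change in AMPK phospho-Thr172. An increase at Thr172 signals possible stress and calls for an oxygen-consumption measurement. Roughly 1 µM is a reasonable fallback, but it is borrowed from other cell types and needs confirming in intestinal monolayers.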